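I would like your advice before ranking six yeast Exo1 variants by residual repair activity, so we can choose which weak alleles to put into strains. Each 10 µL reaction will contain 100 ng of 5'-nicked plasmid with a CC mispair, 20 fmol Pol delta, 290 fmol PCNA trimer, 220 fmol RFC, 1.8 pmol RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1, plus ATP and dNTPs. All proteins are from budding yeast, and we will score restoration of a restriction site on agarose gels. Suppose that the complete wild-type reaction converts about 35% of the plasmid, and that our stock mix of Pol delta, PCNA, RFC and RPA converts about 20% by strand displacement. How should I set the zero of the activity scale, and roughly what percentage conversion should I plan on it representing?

Your zero should represent what a reaction does without Exo1. The 20% from the stock mix looks like that number, but the mix also lacks Msh2-Msh6, which will be present with every variant. It is a valid zero only if Msh2-Msh6 leaves strand displacement unchanged.

There is good reason to doubt that. Assuming a plasmid of about 3 kb, or 2 ng per fmol, you have 100/2 = 50 fmol of DNA, so Msh2-Msh6 is in 390/50, or roughly eightfold, excess. It also exceeds your PCNA trimer and is 390/20, or nearly twenty times, more abundant than Pol delta. Because Msh6 binds PCNA, it could compete with the polymerase for the clamp, and Msh2-Msh6 loaded around the mispair could obstruct displacement. Exo1 excision would instead provide a gap that is much easier to fill.

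Could Msh2-Msh6 raise the background instead? That is possible, but you have no Mlh1-Pms1 or other added nuclease for it to recruit. Could weak recognition of CC make it irrelevant? That would reduce loading at the mispair, but would not prevent PCNA binding. Suppression therefore seems the likelier direction.

This matters most for your weak alleles. If the true floor were 5%, a variant giving 15% would retain (15 − 5)/(35 − 5) = 33% activity, yet would score below zero against the stock mix.

Set zero with the complete reaction, including Msh2-Msh6, replacing only Exo1 with its storage buffer. Plan on a few percent conversion, roughly 5% or less, and scale each variant between that measured value and wild type. I am confident that this is the right control, moderately confident that it will fall well below 20%, and unsure of the exact figure. Run it in replicate alongside the variants, since its scatter determines which weak alleles you can distinguish from dead ones.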